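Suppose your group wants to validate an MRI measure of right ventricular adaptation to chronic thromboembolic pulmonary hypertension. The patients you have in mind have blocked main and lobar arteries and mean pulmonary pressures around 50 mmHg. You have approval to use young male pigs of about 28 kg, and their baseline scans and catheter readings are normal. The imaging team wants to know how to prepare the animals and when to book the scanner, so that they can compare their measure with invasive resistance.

Your validation depends on a heavy load still being there on scanning day. Autologous clot dissolves, while beads, even with short silk pieces, tend to give peripheral blockage and mild hypertension. Use long silk alone. It forms lasting, fibrin-coated plugs in the large arteries, probably by tangling.

For each session, cut thirty 15 cm strands of sterile size 0 silk, expecting to use 15–30. Ventilate the anesthetized pig with room air at normocapnia so that vascular tone does not distort your readings. Advance a long 6 Fr sheath into one pulmonary artery, replace its valve with a Y-connector, and pass a thin pressure catheter through it. Load one strand into a 10 mL syringe of saline, flush hard, and repeat. Allow about an hour and 150 mL of saline.

Treat one side a week: left, right, then left. On the right, inject beyond the early cranial lobe branch, keeping it open. Stop once mean pulmonary pressure exceeds 40 mmHg in the first session, 45 in the second and 50 in the third. Stop earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete angiographic occlusion. Even so, budget for deaths from acute right ventricular failure.

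Book the scanner for four weeks after the last session. Expect mean pressure near 50 mmHg, output about a third below that of shams, and right ventricular ejection fraction around 35%. Wedge readings may mislead, so calculate resistance as (mean pulmonary pressure − left ventricular end-diastolic pressure) / cardiac output, anticipating about 10 Wood units. Confirm proximal plugs by angiography and necropsy, and examine the spared lobe for arteriolar medial thickening. If pressure is low, locate the silk before adding anything.

The evidence is thin, so pilot other breeds, sizes or females. Silk also causes foreign-body inflammation, and your validation will cover only a compensated ventricle without fibrosis.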